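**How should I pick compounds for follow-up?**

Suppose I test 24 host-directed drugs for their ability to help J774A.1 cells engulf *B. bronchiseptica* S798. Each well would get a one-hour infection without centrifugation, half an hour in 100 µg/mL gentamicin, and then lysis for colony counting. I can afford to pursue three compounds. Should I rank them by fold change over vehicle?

Fold change will work once you know the gentamicin is clearing free bacteria. Vehicle wells should return only about 0.01% of the input, so slight outside survival can compress your ratios and reorder the hits. S798 may need about 1 mg/mL for a complete kill in half an hour. That estimate is far from firmly tested, so check it yourself.

Expose a full well's inoculum, in medium without macrophages, to 0, 0.1, 0.3 and 1 mg/mL for 30 minutes. Wash and plate everything. Adopt the lowest dose that yields nothing while the zero-dose sample grows, since the highest isn't proven to spare all engulfed bacteria. If none succeeds, extend the time and repeat. Cell-attached survivors remain possible, so plan to confirm hits by microscopy.

Keep to about 100 bacteria per cell, and measure lactate dehydrogenase release for every compound before lysis. A drug that damages membranes admits gentamicin and can look like an uptake inhibitor.

Then rank only compounds whose release is near that of uninfected vehicle wells, and pursue the best three.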